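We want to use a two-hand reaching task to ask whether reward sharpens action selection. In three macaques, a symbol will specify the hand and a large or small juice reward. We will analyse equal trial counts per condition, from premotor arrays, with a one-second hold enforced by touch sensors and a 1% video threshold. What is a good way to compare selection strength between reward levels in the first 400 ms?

People will warn that monkeys complete more high-reward trials, biasing tuning estimates through sample size, but your equal counts deal with that.

The harder issue is that your manipulation could alter behaviour within the range you score as no behaviour. Screening removes large departures and leaves small ones free to line up with the conditions. When a treatment strengthens that alignment, it can appear to strengthen the internal process being studied.

An eager monkey might give the cued hand a slightly bigger twitch when more juice is on offer. Related motor or sensory activity would widen the neural gap between left and right, and you would conclude that reward sharpens selection. The reward dependence is only a suspicion. However, hand-specific movements can get through a 1% threshold, and they may contribute a short burst of tuning after the cue, though causation hasn't been shown.

I would begin the comparison with the video. Retain luminance and centroid traces for both hands, taking reference values before the symbol appears. Using only successful holds, train a cross-validated linear discriminant to name the instructed hand, separately for each monkey and reward level. Cover the cue and the rest of the hold, and judge accuracy against label shuffles. Try decoding reward from the same traces, and compare the timing of any movement with that of the neural burst.

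Then calculate a cross-validated distance between left and right population responses at each reward level, animal by animal. Where motion predicts the hand, describe the result as possibly movement-related. Claim sharper selection only if the early tuning, and its increase with reward, appear in monkeys whose motion is uninformative at both levels.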